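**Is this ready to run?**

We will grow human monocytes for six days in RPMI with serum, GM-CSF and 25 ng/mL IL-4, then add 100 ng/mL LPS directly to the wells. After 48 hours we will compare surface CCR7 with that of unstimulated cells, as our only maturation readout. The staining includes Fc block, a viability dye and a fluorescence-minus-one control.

**Best answer**

Nonspecific staining is the usual worry with these cells, but your Fc block and viability dye address it.

I paused over the differentiation medium staying on during maturation, since a factor that serves one step can obstruct the following one. That requires the second stimulus to be sensitive to it. With TNF-α alone, it is: even 1 ng/mL IL-4 lowers CCR7, so those cultures need thorough washing before continuing in just GM-CSF and TNF-α.

You are using LPS, however, and IL-4 has little or no effect on the CCR7 that LPS induces. Since you are measuring nothing else, go ahead. Add the LPS to the existing medium and stain at 48 hours as planned.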